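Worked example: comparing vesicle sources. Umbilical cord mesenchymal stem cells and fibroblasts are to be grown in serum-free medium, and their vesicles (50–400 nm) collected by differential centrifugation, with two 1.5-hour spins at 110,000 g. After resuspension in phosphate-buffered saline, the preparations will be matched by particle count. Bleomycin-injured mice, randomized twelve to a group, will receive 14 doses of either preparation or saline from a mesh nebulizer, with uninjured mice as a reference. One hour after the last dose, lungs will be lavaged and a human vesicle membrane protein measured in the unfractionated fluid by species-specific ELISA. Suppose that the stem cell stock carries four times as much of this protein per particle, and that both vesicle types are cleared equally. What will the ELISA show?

I start with equal particle doses and a fourfold difference in protein, and ask whether any handling step would favour one preparation. Hard pelleting and resuspension in saline can clump vesicles, but the fourfold figure describes the finished stocks, so that is already included.

The nebulizer comes after the matching. Its pores are a few micrometres wide, well above the vesicle size, though shear and air interfaces may rupture some vesicles, and plastic may adsorb some. Rupture would matter for a particle count, but membrane fragments still carry the protein into the lung, and unfractionated lavage retains them. Surface losses would have to differ markedly between two similarly prepared stocks to erase a fourfold gap, and I see no reason to expect that.

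Lavage recovers only part of the dose, and injury affects deposition and recovery. If one treatment repairs the lungs better, that could shift the ratio modestly, but is unlikely to cancel it.

With equal clearance, I expect the ELISA to show roughly four times as much human protein in the stem cell group as in the fibroblast group, after background subtraction and within the assay's range. Saline and uninjured mice should read at background. The difference reflects protein per particle and does not indicate better delivery or retention.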